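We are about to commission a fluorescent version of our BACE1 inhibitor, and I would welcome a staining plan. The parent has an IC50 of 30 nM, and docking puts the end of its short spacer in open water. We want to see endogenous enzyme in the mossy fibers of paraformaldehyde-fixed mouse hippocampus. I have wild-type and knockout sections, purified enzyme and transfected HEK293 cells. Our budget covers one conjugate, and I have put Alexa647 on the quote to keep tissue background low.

Change the quote to Alexa488. An exposed spacer does not make the label a bystander, because you are adding something about as large as the inhibitor itself. On a BACE1 ligand, a sulfonated rhodamine can give roughly a hundred times the potency of the cyanine Alexa647. That can decide whether fixed tissue stains at all, which matters more than a dark background. Alexa568 is a possible second color, though it may stick to other proteins and give poorer contrast.

This ranking has a slim basis, and other rhodamines, such as silicon rhodamine, can weaken inhibitors badly. Validate the product as follows.

1. Run dose-response curves for conjugate and parent on the same plate. Add wells containing only probe, since its fluorescence can contaminate the activity readout.

2. Verify binding by another route, such as the appearance of a slow component in fluorescence correlation spectroscopy when you add BACE1. Do not rank compounds using numbers from different methods.

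3. Calculate occupancy from c/(c + Kd), with c as free probe. Reaching 90% takes nine times Kd, so 100 nM is enough only if Kd is about 11 nM or lower. Treat IC50 as an approximation and expect further loss during washing.

4. Stain fixed, permeabilized HEK293 cells with 100 to 300 nM for 15 minutes at room temperature. A pH 7.4 buffer is suitable. Include unfixed cells, using saponin to reach internal enzyme because the probe cannot cross intact membranes. If staining occurs only without fixation, try labeling first and fixing afterward.

5. Titrate for contrast on your hippocampal sections, since transfected cells cannot vouch for endogenous staining.

6. Accept the mossy fiber signal only if it is absent from knockouts and blocked by preincubation with about 2 µM parent inhibitor.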